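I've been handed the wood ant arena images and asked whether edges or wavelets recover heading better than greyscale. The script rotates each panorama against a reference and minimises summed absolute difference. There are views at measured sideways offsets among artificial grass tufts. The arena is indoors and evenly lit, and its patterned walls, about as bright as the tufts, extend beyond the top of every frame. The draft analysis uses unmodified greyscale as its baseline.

Is that baseline fair? It would worry me under a bright sky, where huge sky-to-plant differences can dominate the sum and pull the match towards nearby silhouettes. Edges and wavelet details blank uniform sky automatically, so in that setting I would need sky-zeroed pixels before crediting either.

Here, though, the walls fill the background and are about as bright as the tufts. There is no sky in the frame, and no bright blank region playing its part. Zeroing the walls would just discard landmarks. I'll keep unmodified greyscale as drafted.

I'll run all three encodings at 0.5, 1, 2 and 4°/px, starting the wavelets with first-level vertical Haar magnitudes. An error above 22.5° will count as a failure, and each encoding's score will be the offset where 10% of locations fail. I'll vary that angular cutoff, then repeat with an obstruction and with pitch and roll of 5° and 10°.

If edges or wavelets beat greyscale, I can report a real encoding advantage for this arena under those conditions.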